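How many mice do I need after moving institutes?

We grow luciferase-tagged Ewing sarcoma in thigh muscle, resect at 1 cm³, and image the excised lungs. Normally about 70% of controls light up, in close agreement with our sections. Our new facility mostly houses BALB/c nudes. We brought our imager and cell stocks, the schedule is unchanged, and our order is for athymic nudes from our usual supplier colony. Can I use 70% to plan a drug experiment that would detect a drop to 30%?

Yes, you can plan on 70% and keep luminescence as your endpoint.

An old imaging rate becomes unsafe when the host strain changes. Ewing sarcoma deposits can stay so small in BALB/c nudes that the lungs are dark even though half or more contain tumor, and then you would score and power on histology. Reports on that vary between labs, so anyone switching should check both readouts in a pilot. But you are ordering the same athymic nudes as before, and your imaging already agrees with sections in that host. The strain your neighbors use has no bearing on it.

Use the ordinary calculation for two proportions, with a = 0.70, b = 0.30 and their mean m = 0.50:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

This rounds up to 24 evaluable mice per arm for 80% power at two-sided 5% significance. Add your usual allowance for losses, randomize the animals, and image with your established threshold.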